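An immunologist who sees antibody staining fade naturally assumes that the protein is disappearing. Yet in cultured human T cells, surface staining for the receptor TIM-3 can fall while the total rises. Much of it sits inside, where antibodies applied to intact cells cannot go.

Chromosome mappers meet something similar. They cut fixed tissue thick so that it survives handling, and their enzyme, MboI, then digests the DNA poorly, possibly because it struggles to diffuse inward. In both cases, a weak response need not mean that the target is scarce.

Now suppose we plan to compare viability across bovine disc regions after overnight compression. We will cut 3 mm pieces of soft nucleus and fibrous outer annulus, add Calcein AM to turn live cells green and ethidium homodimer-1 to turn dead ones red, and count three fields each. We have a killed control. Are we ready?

Again, a probe must cross something to find its target. Our antibody or enzyme is Calcein AM, and our barrier is probably the annulus matrix. Missing green would look like regional death from compression.

And calcein does miss live outer annulus cells, even in pieces this small, while ethidium keeps working. Healthy tissue can score 3% when it should score about 90%. Killed tissue looks correct either way. We cannot permeabilise with detergent as the immunologist would, because our cells must stay alive. So loosen the matrix before staining, using 1 mg/mL Collagenase P for an hour at 37°C, and require a fresh live control from every region to read above roughly 85%.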